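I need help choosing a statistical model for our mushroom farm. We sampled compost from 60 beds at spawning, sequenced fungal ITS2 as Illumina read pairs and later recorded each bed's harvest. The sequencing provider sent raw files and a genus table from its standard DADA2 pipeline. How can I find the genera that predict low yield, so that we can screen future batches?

First rebuild the table, running primer-free reads through paired-end Trimmomatic with SLIDINGWINDOW:5:20 before DADA2 filtering. ITS2 quality can give way mid-read in certain genera, including the green mold Trichoderma. Standard filtering and merging may then eliminate them even where they dominate, and no model can find a predictor that was deleted. Removing each read's failing end rescues pairs that still overlap. The effect in your compost is uncertain, so compare both tables' counts and check them against any visible mold. Then regress yield on log-ratio abundances, validating on held-out compost batches.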